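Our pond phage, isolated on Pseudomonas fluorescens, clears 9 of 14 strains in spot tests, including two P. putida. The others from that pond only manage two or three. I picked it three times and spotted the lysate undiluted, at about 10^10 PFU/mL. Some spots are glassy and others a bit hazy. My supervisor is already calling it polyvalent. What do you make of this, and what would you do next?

It may have a broad host range, but it's too early to call it polyvalent. At 10^10 PFU/mL, a spot can clear without the phage multiplying, through lysis from without or through bacteriocins and lytic enzymes carried over from the host. Even glassy spots can mislead, while hazy ones could also reflect resistant cells or lysogeny.

Next, spot 5 to 10 µL of tenfold dilutions, down to 10^-8, on all 14 strains, with the isolation host alongside. Include a filtrate of sonicated, uninfected host to check for bacterial inhibitors. Individual plaques at high dilution show productive infection, whereas clearing that fades out without plaques suggests killing alone. Confirm positives in full overlays from three independent cultures, and calculate efficiency of plating against the original host.

If the P. putida strains give plaques, pick one from each, propagate it there and retest on both species. A restriction pattern that differs from the original points to a second phage or an induced prophage. Rare plaques that then plate efficiently suggest a host range mutant or escape from restriction. For ambiguous strains, check whether the titre rises overnight in broth.

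Two phages can stay together through three picks and could pool their host ranges, so attribute the range to the stock until you've sequenced it and assembled all reads de novo. If several genomes appear, use PCR specific to each to look for plaques carrying only one, then retest those.

Confirm the strain identities too, ideally by rpoD sequencing, since these species are often misassigned. Many people reserve "polyvalent" for phages that cross genera, so if the checks hold, "infects two Pseudomonas species" would be the safer claim.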